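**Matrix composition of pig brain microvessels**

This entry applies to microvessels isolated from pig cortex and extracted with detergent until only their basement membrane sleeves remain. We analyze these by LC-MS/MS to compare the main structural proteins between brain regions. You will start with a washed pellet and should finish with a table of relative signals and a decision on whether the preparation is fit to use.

1. **Suspend the pellet in 150 µL PBS and add 50 µL bacterial collagenase at 1,000 U/mL.** Incubate at 37°C for 24 hours to cut the collagen helices. These amounts suit retinal membranes from two human eyes, so pilot your brain input.

2. **Reduce, alkylate and trypsinize the entire mixture overnight.** Discarding the collagenase supernatant would remove released collagen IV domains.

3. **Confirm dissolution by centrifugation and microscopy.** Either enzyme alone leaves solid material, which escapes measurement.

4. **Desalt everything, measure the yield and run 2 µg three times.** Repeated injections show the technical scatter.

5. **Use a normal tryptic search and quantify peak areas.** Spectral counts may behave differently.

6. **Compute share = 100 × protein area / summed matrix area.** Omit cellular proteins, since variable contamination distorts the denominator. Record chains and family totals, because a family's signal is spread over several entries.

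7. **Look for collagen IV among the strongest components.** This is the key check. It is easy to excuse a weak result on the grounds that collagenase fragments escape the search, but whole digests can give large collagen IV areas despite sparse coverage. Resistant NC1 domains are the probable, unproven source. In human retinal vessels, expect about a sixth of matrix signal, several times the nidogen 1 share, though not necessarily first place. Support for that figure is limited, so establish a brain range from your own preparations.

8. **Check the chain balance.** Collagen IV α1 should be roughly double α2, matching the usual trimer. Laminin α5, β2 and γ1 should be similar where that isoform dominates. Derive tolerances from replicates. Detection is uneven, so missing collagen IV α5 or scant collagen I α2 does not establish unusual assembly.

9. **Investigate weak collagen IV before accepting it.** Revisit step 3 and inspect NC1 peptide intensities, since preparation losses could mimic a regional difference.

10. **Label results as signal shares.** Uncalibrated areas may underrepresent collagen mass.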